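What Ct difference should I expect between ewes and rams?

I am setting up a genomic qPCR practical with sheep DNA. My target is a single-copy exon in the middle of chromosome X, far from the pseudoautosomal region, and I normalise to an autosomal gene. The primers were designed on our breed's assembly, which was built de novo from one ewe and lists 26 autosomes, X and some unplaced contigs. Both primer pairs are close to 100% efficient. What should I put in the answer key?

The usual approach is to read copy number off the chromosome label, and its flaw is that labels can be wrong. When the sequenced animal is male, megabases of Y can be assembled into X or an autosome, even though no Y is listed. A supposed X target may then be missing from females altogether, and you would need local read depth from both sexes to classify it.

Your assembly came from a ewe, however, so the assembler had no Y sequence to misplace. You can make the ordinary prediction of two copies in ewes and one in rams.

For each animal, calculate ΔCt = Ct(target) − Ct(autosomal gene). Subtract the mean ram ΔCt from the mean ewe ΔCt to get ΔΔCt. The answer key should give about −1, meaning that ewes cross the threshold one cycle earlier after normalisation. The female:male ratio is 2^(−ΔΔCt), or about two.

Run your normal melt curves and no-template controls, and try the assay on both sexes before class, as you would with any new primers.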